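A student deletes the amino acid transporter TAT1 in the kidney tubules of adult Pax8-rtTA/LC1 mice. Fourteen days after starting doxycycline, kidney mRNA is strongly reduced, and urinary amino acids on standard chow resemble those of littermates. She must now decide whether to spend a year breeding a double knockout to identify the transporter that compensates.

**1. Do her data justify the cross?**

Not yet, because TAT1 may still be working. Tubular cells are long-lived, and a stable transporter can outlast its mRNA by weeks. Cortex, which reabsorbs most amino acids, could retain roughly two thirds of the protein on day 14.

**2. What should she run first?**

She should give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30, then collect urine on days 35–36. Spare capacity can conceal a defect on chow, so mice induced at the same age should start isocaloric 18% or 40% casein diets by day 28. This timing rests on one other transporter, so pilot blots at two, four and five weeks should confirm it.

**3. When would compensation become worth pursuing?**

It would be worth pursuing if the full urinary panel stayed normal on high protein despite about 90% cortical depletion in those same mice. She should immunoblot cortical and medullary membranes separately and calculate depletion as 1 − (normalized knockout signal / normalized control signal).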